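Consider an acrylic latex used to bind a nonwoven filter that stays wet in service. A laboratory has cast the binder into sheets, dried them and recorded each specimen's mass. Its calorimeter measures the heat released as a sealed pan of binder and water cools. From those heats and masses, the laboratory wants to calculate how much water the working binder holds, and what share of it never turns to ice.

Each cooling exotherm comes from a separate population of water. Free water releases heat Q₁ near −20 °C, freezing bound water releases Q₂ around −40 to −50 °C, and nonfreezing water releases none. With dry mass m, total water W and crystallization enthalpies H₁ and H₂, mass balance gives:

Total bound water B = (W − Q₁/H₁)/m.

Freezing bound water F = Q₂/(H₂m).

Nonfreezing water N = B − F, and its share is N/B.

State the enthalpies chosen, since H₁ is about 290 J/g and using 334 J/g raises B.

Now suppose a mass x of water would eventually enter the binder but is still outside. It freezes as free water, so B falls by x/m. When water is simply added in the pan, B can fall by up to half and Q₂ can vanish, despite thermal cycling.

The equations cannot recover x, so preparation must minimize it. Immerse specimens in excess deionized water for seven days before sealing them. That duration is established for few formulations, so follow companion weights daily and report the soak time if they keep rising.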